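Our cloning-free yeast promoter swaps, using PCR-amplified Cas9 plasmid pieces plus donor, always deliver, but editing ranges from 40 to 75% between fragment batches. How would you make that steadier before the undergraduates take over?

I would make one large, validated batch of each fragment and freeze single-use aliquots. The likeliest variables are fragment ratios, leftover template plasmid and incomplete fragment ends. Pieces over 3 to 4 kb may lack intact overlaps yet look right on a gel, so yeast closes the plasmid without Cas9 and grows unedited.

Use about 1 ng of template per PCR, pool several reactions, treat with DpnI and purify. Check on a gel and quantify by fluorescence. Reamplify each diluted piece with 20-base primers matching its outermost bases. If one fails while assembled plasmid amplifies, remake it with another polymerase, such as PrimeSTAR GXL. Fix the amounts at those of your best run, or start with 100 ng of backbone, equimolar partner pieces and 1 µg of donor.

Test each batch on one standard swap, alongside no-donor and single-fragment controls to measure background. If single fragments give colonies, split the selection marker between two pieces.

Have the students screen eight colonies each. Even at 40% editing, that finds a correct one about 98% of the time.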